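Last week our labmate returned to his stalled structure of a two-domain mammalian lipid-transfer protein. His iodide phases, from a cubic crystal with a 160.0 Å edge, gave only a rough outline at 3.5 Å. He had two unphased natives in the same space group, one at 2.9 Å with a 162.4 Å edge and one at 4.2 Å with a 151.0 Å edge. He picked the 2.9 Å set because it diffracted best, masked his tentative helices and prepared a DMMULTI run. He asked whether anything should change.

Crystals of one protein acquire different cells as their solvent content changes during growth, soaking or cooling. Small changes usually leave the molecule much the same while altering where its transform is sampled, which gives averaging its phase information. Shrinkage of around 6% can also bend a multidomain protein. Choosing by resolution goes wrong when the best diffractor is such a crystal, because one operator and a crude mask cannot match the displaced domains.

Here the best diffractor is also the closest in cell. Its edge is only 1.5% longer than that of the phased crystal, a difference that can be enough to help. The crystal that shrank by nearly 6% is the one he left out, and it offers no better resolution.

He should run the job as planned. With consistent indexing and only amplitudes and sigmas for the native, he can let the near-identity operator refine and extend phases gradually to 2.9 Å. He should then look for better connectivity, build where the density allows, and check the model with Rfree.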